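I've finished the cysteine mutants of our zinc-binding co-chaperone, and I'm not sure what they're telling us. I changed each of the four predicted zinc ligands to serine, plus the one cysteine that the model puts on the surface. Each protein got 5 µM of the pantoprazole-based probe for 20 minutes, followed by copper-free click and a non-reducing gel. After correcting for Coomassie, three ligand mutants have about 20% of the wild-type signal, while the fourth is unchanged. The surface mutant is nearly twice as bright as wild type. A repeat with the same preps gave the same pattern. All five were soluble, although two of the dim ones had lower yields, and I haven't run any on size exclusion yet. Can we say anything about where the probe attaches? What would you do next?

Your best bet is attachment within the zinc site, but these mutants can't identify the residue. Zinc can promote activation of this drug class, so losing one ligand could suppress labelling at all the others. Neither the surface cysteine nor the fourth predicted ligand can be the sole attachment site.

The three dim mutants have probably lost zinc, although oxidation or misfolding could contribute, especially in the two with low yields. The unchanged mutant may retain zinc with three ligands, or the model may have misassigned it. The surface cysteine might normally remove probe by attacking its disulfide linkage, which would explain the brighter mutant. Higher zinc occupancy in that prep is also plausible, and repeating with the same preps wouldn't reveal that.

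I would work in this order:

- Run size exclusion on all six proteins and measure zinc in the main peaks by ICP-MS or PAR. Low zinc in a well-behaved protein supports zinc dependence, while aggregation makes that mutant uninformative.
- Relabel the peaks at equal concentrations for 5 to 10 minutes, adding N-ethylmaleimide (NEM) with the probe. It caps free thiols that could strip or move the label, while zinc-bound cysteines largely resist it and still capture probe. Protection varies, so first try 0, 1, 10 and 50 mM on wild type and take the lowest giving a strong, sharp band. If NEM brings wild type up to the surface mutant, probe removal is the likely explanation.
- Compare wild type and surface mutant by intact MS at 2, 5, 20 and 60 minutes, without NEM or click. An adduct that rises and falls only in wild type supports removal by the surface cysteine. Confirm the difference with fresh preps.
- Label wild type after chelation and desalting, with and without zinc added back. Check that the zinc has gone, since folded sites can resist EDTA and even TPEN. Loss and recovery would show zinc dependence without a mutation.
- Map the wild-type adduct by LC-MS/MS, again labelling briefly with NEM present. Remove free probe, denature in 20 mM NEM, and digest without reductant. Pepsin at low pH limits disulfide scrambling.

If the adduct won't survive mapping, block with NEM, then reduce and alkylate with iodoacetamide. Compare against vehicle, since ordinary disulfides get tagged too.

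For your next gel, make sure every sample has NEM before the click and include a no-probe lane for each mutant. Strained alkynes can react with free thiols, so some of that residual 20% may be background.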